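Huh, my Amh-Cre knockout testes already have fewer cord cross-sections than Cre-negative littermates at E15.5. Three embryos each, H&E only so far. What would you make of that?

It could be real. Amh-Cre is often quoted as starting around E14.5, but can be active by E12.5, as cords form, leaving time for an effect. Onset varies between labs, so check yours. In order of likelihood:

1. Section plane or embryo stage differs. Match limb stages, then count every fifth section blind, recording testis area and cord area fraction per embryo.
2. Cords really are elongating poorly or breaking down. Stain spare sections for SOX9, GATA4 (in case SOX9 fades), laminin, Ki67 and cleaved caspase-3, and confirm protein loss.
3. Deletion is wider than intended. Test tail DNA for the recombined allele, and switch the Cre parent if it appears.
4. Cre itself contributes, which Cre-positive, unfloxed controls would reveal.

Recount first. If the difference holds across three litters, check cords, your protein and ideally a Cre reporter at E12.5 and E13.5. If E12.5 is already labelled, try E11.5 as a baseline, sexing by PCR.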